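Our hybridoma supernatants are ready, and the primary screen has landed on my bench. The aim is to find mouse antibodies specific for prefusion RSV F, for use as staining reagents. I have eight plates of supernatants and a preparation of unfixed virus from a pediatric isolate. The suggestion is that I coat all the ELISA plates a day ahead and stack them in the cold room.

A negative well means a discarded clone, so the target has to survive until I screen. That makes the cold room my biggest worry. Clinical RSV is often less stable there than at 20 °C. If ours is sensitive, a day could remove much of the prefusion signal while leaving total F intact. I would still get hits, but might throw away the very clones we want.

My provisional plan is a 90-minute coat in PBS at 20 °C, followed immediately by blocking and screening. I cannot leave plates out all day either, since prefusion F also decays there.

Little is known about how virions behave on plastic, so I need a pilot at both temperatures, read at zero, 90 minutes, 12 hours and 24 hours. I will measure blank-corrected AM22 binding (prefusion, P) and palivizumab binding (both forms, T) in triplicate. Retention is P/(P + T) divided by the same ratio at zero. I will use whichever condition retains most with enough total signal, and reserve wells for both controls throughout the screen.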